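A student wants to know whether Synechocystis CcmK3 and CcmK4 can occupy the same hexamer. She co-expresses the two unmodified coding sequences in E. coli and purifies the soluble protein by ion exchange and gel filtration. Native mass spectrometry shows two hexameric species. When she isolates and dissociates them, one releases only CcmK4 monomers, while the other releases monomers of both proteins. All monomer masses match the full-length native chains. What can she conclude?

Begin with how the signal arises. In a pull-down, partner signal depends on the amount of bait recovered multiplied by the detectable partner carried per bait. Tag placement can lower that product: C-terminally tagged CcmK4 appears to be proteolysed, and same-end tags weaken this pair's signal. Her proteins carry no tags, however, so there are no positions to screen. An isolated ion can release only the subunits it contains. She can therefore conclude, as usual, that mixed hexamers form in E. coli, while leaving incorporation into native shells open.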